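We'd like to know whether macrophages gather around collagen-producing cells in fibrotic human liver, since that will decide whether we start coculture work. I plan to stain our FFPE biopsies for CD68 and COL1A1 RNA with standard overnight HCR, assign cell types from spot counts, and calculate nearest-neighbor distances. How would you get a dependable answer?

I would titrate the hairpins before measuring any distances. At 60 nM overnight, nonspecific amplification can mislabel cells and create neighbors that aren't real. Shortening the reaction makes genuine signal harder to see in liver. Instead, stay with overnight and start from 6 nM per hairpin, which reportedly reduces background while leaving cells classifiable. That is only a provisional dose, so run it beside 20 and 60 nM on adjoining sections, with matching no-probe controls. Build your maps using the lowest dose that retains the cells you know should be positive.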